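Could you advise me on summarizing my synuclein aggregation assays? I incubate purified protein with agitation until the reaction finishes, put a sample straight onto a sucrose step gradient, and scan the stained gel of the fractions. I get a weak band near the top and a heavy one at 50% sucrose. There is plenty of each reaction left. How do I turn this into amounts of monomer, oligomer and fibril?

Go back to the leftover reactions, because your heavy band could combine fibrils with dense oligomers. A 30-minute spin at 100,000g in ordinary reaction buffer brings down fibrils while leaving those oligomers behind, so do that first. The proportion of protein lost from solution is your fibril estimate, provided the pellet looks fibrillar by electron microscopy.

Next, fractionate just the supernatant on your gradient. Protein matching a fresh monomer control is monomer, and anything lower is oligomer, even at 50%. Multiply each share by the proportion that stayed soluble to relate it to the whole reaction.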